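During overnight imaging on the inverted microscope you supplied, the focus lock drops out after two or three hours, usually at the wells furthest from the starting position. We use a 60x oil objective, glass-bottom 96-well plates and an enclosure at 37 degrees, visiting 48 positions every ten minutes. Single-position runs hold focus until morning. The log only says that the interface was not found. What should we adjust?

The most likely cause is loss of immersion oil. Repeated travel spreads it across the plate until the film breaks or draws in bubbles, which explains why single positions survive. Clean the objective and plate, spread a thin film of oil under all the wells you visit, and add a normal drop to the lens, using prewarmed oil specified for 37 degrees. Reduce stage speed and acceleration to about a quarter, and visit a compact block of wells in a serpentine order.

The next possibility is that plate tilt or bowing, combined with thermal drift, takes distant wells beyond the lock's search range. Seat the plate firmly, level the insert, and let the plate equilibrate for an hour in the warm enclosure before saving a separate Z value for each position. Where the software allows, update those values every cycle and widen the search.

To tell these apart, run your positions continuously for twenty cycles with a prewarmed plate. Failure after a similar number of cycles points to oil. At a failed well, refocus manually: a hazy image that recovers with fresh oil confirms this, whereas a crisp image at a different height indicates tilt or drift.

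If dropouts continue, send us the log, position list and plate type. A 40x dry objective, if compatible with the lock, will keep experiments running at lower resolution.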